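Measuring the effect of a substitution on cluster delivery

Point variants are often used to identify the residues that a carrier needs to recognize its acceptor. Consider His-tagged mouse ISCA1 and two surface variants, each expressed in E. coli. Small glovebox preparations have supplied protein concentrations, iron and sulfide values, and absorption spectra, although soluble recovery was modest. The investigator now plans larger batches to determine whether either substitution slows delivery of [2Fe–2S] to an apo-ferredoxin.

Rates can be compared only when the donors are soluble and carry the same kind of cluster. A glovebox does not guarantee this. Although the paralog ISCA2 behaves well without oxygen, tagged mouse ISCA1 may precipitate, while an aerobic preparation can retain a nearly complete, transferable cluster. The cause is unknown and laboratories differ in their findings, so each construct should be tested.

**Prepare matched samples.** Induce overnight at 20 °C and halve each pellet. Take one half through cold lysis, clarification, DNase treatment and Ni-NTA chromatography in air, and the other through the same operations anaerobically. Keep the buffers identical.

**Establish identity.** This is the decisive stage. Compare the UV-visible spectra of each pair, expecting ISCA1 bands at 320 and 420 nm, and resolve doubts by resonance Raman or Mössbauer spectroscopy. Elemental analysis cannot substitute, because oxygen can alter cluster type or ligation in a protein that stays loaded. Where spectra differ, anaerobic purification is the default. Where only the aerobic sample survives, determine cluster type independently, for example from whole-cell Mössbauer spectra of ⁵⁷Fe-labeled cultures with and without induction. These reveal the form in E. coli, which need not be the native form.

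**Compare recovery.** Where spectra match, take occupancy as the lesser of iron and sulfide per monomer. Select the atmosphere that maximizes moles of soluble monomer × occupancy / 2.

**Test handling.** Verify that an aliquot retains its cluster through gel filtration and a freeze–thaw. Do not strip and reload the proteins to equalize them, because apo-ISCA1 is unstable.

**Measure delivery.** Deoxygenate all donors and assay anaerobically, regardless of how they were isolated. Add equal amounts of donor-bound cluster to a fixed amount of apo-ferredoxin, follow formation of the loaded acceptor by visible circular dichroism, and compare initial rates. A slower rate can then more reasonably be attributed to the substitution.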